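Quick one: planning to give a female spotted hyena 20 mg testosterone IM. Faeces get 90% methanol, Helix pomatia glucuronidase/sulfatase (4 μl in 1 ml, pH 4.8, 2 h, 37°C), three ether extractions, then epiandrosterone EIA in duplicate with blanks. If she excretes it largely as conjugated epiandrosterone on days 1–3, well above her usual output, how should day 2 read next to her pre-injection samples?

Follow a molecule of conjugated epiandrosterone from her day-2 dropping. If bacteria cleave it before freezing, it becomes the free steroid you want anyway. Either form dissolves in 90% methanol. Assuming the usual drying before adding buffer, it then meets the enzyme at a suitable pH and temperature, and must lose its conjugate to enter the ether.

That is where it could be left behind. A glucuronide should be cleaved readily in two hours, while a sulfate may go more slowly. However, the notably resistant sulfates are those such as androsterone's, with the 3α,5α arrangement, and epiandrosterone is 3β. Partial cleavage would also reduce the baseline, so hiding a large rise would require nearly complete failure.

Once free, the molecule could meet oxidising side activities in the snail preparation. With only 4 μl for two hours, losses are unlikely to be large, and would affect her earlier samples too. Three ether extractions should then recover it efficiently.

Day 2 should read clearly above her pre-injection samples, plausibly severalfold or more, and fall back after day 3. Run extra dilutions of the peak samples so that they stay on the standard curve.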